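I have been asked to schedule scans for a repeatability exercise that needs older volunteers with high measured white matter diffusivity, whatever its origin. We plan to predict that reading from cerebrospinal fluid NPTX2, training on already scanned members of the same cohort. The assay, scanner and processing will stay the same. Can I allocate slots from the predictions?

Two measurements can agree because a third trait moves both, which misleads anyone who takes their agreement as evidence of a mechanism. Here large ventricles may dilute NPTX2 and also inflate diffusivity by contaminating voxels. A claim about synapses and white matter would need a refit with ventricular volume adjusted for head size.

But I only need to foresee what the scanner will read. A volunteer whose reading is high because of ventricular fluid serves our purpose equally well, and the same relationship should apply within the same cohort.

I will fit the ordinary regression, assess it on held-out participants as usual, and, if it predicts well enough, book those with the highest predicted values first.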